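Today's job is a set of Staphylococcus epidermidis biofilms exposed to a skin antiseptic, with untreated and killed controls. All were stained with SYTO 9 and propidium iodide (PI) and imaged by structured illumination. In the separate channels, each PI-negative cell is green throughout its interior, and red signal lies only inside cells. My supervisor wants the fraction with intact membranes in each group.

I'll count as usual, dividing the PI-negative green cells by all stained cells. Anything with a red interior goes in the damaged group, even if its edge is green.

I would hesitate if these were widefield pictures. SYTO 9 can stay attached at the cell perimeter despite PI, so a damaged cell that seems to have lost its nucleic acids shows up as a green ring with no red. At low resolution it passes for a live cell. Green would then give only an upper limit on survival, and red a lower limit on damage, assuming little extracellular PI staining. Reports of this vary between labs, which is why it needs checking in each preparation.

Our images already supply that check. They separate edge from centre, and the PI-negative cells are filled, so there are no rings to reclassify. Nor are there red shells to push the count the other way. The ordinary calculation stands, and I need no further imaging. I'll label the result as membrane integrity, which is what was requested.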